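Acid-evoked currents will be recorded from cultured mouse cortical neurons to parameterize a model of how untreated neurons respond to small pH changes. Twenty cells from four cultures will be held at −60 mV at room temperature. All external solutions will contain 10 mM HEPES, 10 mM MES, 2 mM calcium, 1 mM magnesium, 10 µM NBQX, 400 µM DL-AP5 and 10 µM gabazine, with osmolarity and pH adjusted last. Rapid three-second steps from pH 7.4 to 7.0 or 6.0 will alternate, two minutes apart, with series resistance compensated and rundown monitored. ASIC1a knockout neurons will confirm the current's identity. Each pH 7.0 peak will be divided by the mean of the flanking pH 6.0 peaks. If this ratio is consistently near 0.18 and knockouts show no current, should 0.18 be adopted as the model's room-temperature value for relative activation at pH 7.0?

The ratio is well protected against the usual recording errors. Flanking responses correct for gradual rundown, two-minute intervals allow substantial recovery from desensitization, and compensation limits underestimation of the larger current. HEPES and MES cover the pH range, and adjusting pH last removes any acidification by additives. An absent response in knockouts would establish that the current requires ASIC1a.

The model, however, describes untreated neurons, and every measurement is made in three drugs. NBQX and gabazine are present at modest concentrations, but 400 µM DL-AP5 is a substantial exposure to a charged glutamate analogue. It is too weak a chelator to remove much of the calcium that regulates these channels. A direct interaction is harder to exclude, because ASIC1a senses protons through charged extracellular sites that are sensitive to other ions and small molecules. Selectivity among glutamate receptors does not establish that AP5 is inert there.

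Would normalization cancel such an effect? It would if both peaks changed by the same factor. But pH 6.0 lies near saturation, whereas pH 7.0 lies on the steep foot of the activation curve, so altered proton sensitivity would mainly change the numerator. With an illustrative Hill coefficient of three, a drug-induced shift of just 0.1 pH unit could turn an untreated ratio of 0.10 into 0.18. The model would then overstate the response to this small acidification by about 80%. Every cell would share the bias, and knockouts would still show no current, so neither consistency nor the genetic control would expose it.

These facts do not prove that AP5 shifts activation, but the parameter is unusually sensitive to that possibility, and testing it is cheap. At −60 mV, magnesium already blocks much of the NMDA receptor current.

The value should therefore not yet be adopted for untreated neurons. The ratio should be measured in the same cells with and without AP5, in counterbalanced order at matched pH. Agreement would support 0.18, while a difference would make the AP5-free ratio the appropriate model input.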